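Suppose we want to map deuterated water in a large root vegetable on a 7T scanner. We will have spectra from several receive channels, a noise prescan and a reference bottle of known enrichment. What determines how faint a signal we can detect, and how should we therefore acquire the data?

Each channel records signal S, thermal noise of variance T and any independent interference of variance E. The variances add, so SNR = S/√(T + E). Averaging costs time, which makes E worth reducing first.

Magnet room lighting can contribute to E, and turning off its main breaker reduces that contribution. The ordinary switch probably leaves part behind. This rests on one 7T room with a head coil, so here it is a possibility to check by comparing repeated noise-only scans in both states.

Why might dark lamps matter? Their drivers could remain powered, or other equipment could share the circuit or couple noise into its wiring. Neither explanation is established, and the noise comparison cannot separate them. The breaker helps under either, so the action is the same.

Get facilities' approval, confirming that oxygen monitoring, ventilation, intercom and emergency lighting remain available. Calibration assumes similar noise covariance for sample and reference, so include the bottle as a precaution. Acquire the prescan, vegetable and bottle with the lighting breaker off.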